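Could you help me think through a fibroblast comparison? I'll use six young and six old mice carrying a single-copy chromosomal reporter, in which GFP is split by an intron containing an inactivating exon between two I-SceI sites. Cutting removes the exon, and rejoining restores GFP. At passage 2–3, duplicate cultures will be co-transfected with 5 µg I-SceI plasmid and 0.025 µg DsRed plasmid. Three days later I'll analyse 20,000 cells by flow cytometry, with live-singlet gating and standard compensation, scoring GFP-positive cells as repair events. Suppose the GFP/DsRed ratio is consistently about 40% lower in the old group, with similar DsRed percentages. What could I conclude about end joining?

Let's start with what makes a cell green. It must receive I-SceI, lose the inactivating exon and rejoin the chromosome so that GFP splices correctly. Because the junction lies in an intron, small insertions and deletions are tolerated, so we count both precise and imprecise joins.

Could we be counting leaky GFP? That would require exon skipping or spontaneous rearrangement, and either should give few positives from a single-copy reporter compared with deliberate cutting. An equal background at both ages would also shrink the relative difference. To create our result, leakage would have to supply about 40% of the young signal while being absent from old cells. That is implausible, and cells without I-SceI would readily show it.

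Next we ask whether old cells simply receive fewer breaks. Similar DsRed percentages argue against poorer delivery, especially with I-SceI plasmid in 200-fold excess by mass. DsRed doesn't measure cutting itself, but we would need roughly 40% less excision despite matched delivery, the same locus and three days of exposure. Nothing here points to that, although it remains the assay's main assumption.

We can reasonably conclude that early-passage fibroblasts from old mice complete productive end joining at this chromosomal reporter about 40% less often than those from young mice. That supports an age-related decline in end-joining efficiency. It doesn't tell us which repair factor is responsible, how accurate the joins are, or how repair divides between classical and alternative end joining.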